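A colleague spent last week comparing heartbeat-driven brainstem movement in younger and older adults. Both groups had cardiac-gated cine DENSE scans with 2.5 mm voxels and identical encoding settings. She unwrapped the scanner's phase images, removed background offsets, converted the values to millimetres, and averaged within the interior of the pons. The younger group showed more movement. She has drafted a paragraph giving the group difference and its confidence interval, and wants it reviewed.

Her analysis can stand. Voxels larger than roughly 1.8 mm raise concern about inflation when phase-based optical flow infers motion from changing image intensity, where partial volume may masquerade as movement. She used DENSE, which encodes displacement directly in the MR signal phase, so that inference never takes place. Her groups also share one protocol, and her region avoids fluid boundaries. The optical flow limit gives no reason to rescan or discount these amplitudes. She should report the difference as drafted, along with the voxel size and encoding settings.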